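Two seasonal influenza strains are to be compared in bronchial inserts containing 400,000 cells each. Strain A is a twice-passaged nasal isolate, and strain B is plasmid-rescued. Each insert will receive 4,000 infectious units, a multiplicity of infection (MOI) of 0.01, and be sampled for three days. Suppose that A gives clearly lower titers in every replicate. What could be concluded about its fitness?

The comparison changes two things at once: what the material is and how it was obtained. Wherever this happens, minor components peculiar to one preparation can produce effects that are ascribed to the major one. The milk protein lactoferrin offers an example. Dairy powder can inhibit yeasts at much lower concentrations than pure, intact protein, probably because fragments in the powder do much of the work.

A passaged stock may similarly contain defective particles, uncounted by titration, that compete with intact virus or induce interferon. These would make A appear less fit, and every replicate would agree. The result would establish only that this stock grows worse at this dose.

An MOI of 0.01 is not dependably low enough to say more. On the limited evidence available, a twice-passaged isolate can be outgrown at 0.01 and 0.1 but hold its own at 0.001, with interference the probable explanation. Repeat the comparison with 400, 4,000 and 40,000 units, using at least three inserts per condition in one batch and fixing the lowest dose as primary. A gap at every dose before the plateau would support a strain difference. A gap only at the higher doses, with flattened curves, would probably be an artifact of A's stock.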